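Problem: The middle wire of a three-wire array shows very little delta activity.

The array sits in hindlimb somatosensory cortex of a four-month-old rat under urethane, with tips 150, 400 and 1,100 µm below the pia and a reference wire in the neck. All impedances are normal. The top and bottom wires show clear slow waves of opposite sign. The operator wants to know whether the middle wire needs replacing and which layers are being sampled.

The rat is four months old, so a quiet contact at 400 µm is just where it belongs. Adult delta waves reverse abruptly near that depth, in layers II–III, and are most negative in layer V.

These landmarks fail in pups. At postnatal days 14–16, layer thickness is already close to adult values, but middle-layer synaptic currents are immature and a layer VI generator dominates. The reversal is then gradual and lies around 750–900 µm, in layers IV–V, so copied or scaled adult depths are too shallow. Your animal has mature middle-layer sinks, and the usual reading applies.

1. Confirm that depths were measured from the pia. Keep the neck reference, since a nearby one would distort the profile.
2. Filter all three channels to 0.5–3 Hz and calculate the mean squared voltage over the same stretch of recording. The middle wire should have the lowest value.
3. Overlay simultaneous waves. When the bottom wire goes negative, the top one should go positive, with little deflection between them.
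4. If you still doubt the middle wire, advance the array about 100–200 µm at the end of the session. Negative waves should emerge on it as it leaves the reversal.
5. Provisionally assign the top wire to the superficial cortex above the reversal, the middle wire to layers II–III and the bottom wire to layer V.
6. Mark the track for routine histology. Divide depths measured in sections by the linear shrinkage factor, which is the square root of section area after processing divided by area before.

With normal impedance and opposite polarities on either side, there is no reason to replace the wire. Continue recording with the standard adult geometry.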